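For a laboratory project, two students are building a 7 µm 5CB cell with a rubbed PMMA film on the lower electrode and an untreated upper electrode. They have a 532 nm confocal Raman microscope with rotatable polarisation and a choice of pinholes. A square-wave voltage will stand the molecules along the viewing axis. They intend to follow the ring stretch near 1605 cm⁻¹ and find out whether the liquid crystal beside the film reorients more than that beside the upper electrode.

**1. Why is it insufficient to compare the peak's off/on ratio at the two surfaces?**

Switching changes the refractive index, shifting and distorting the focal volume at a fixed stage height. The signal change depends on both depth and voltage, so it does not cancel. A gap that looks just like weaker alignment at the untreated electrode can be mostly optical. The essential remedy is to normalise each spectrum to a polarisation-insensitive band of the liquid crystal.

**2. How should the students collect their data?**

They should record the 625 cm⁻¹ reference N together with the ring stretch S. Rotating the polarisation on a uniformly aligned, untwisted cell should leave N constant while S oscillates. If N depends on orientation, the correction fails.

They should use a thin coverslip and a small pinhole, such as 25 µm, because millimetre-thick glass can blur the entire cell together. To locate the interface, they can put roughly 1 mM [Fe(bipy)₃](BArF)₂ in a 0.5 µm PMMA film. Its 1486 cm⁻¹ band peaks at the interface in a depth scan, and an intensity change on switching reveals a focus change. This marker only tracks focus, since it does not share the liquid crystal's sampled volume.

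With polarisation along the rubbing direction, they then measure S and N at each depth, field off and on. Field-on spectra at 0° and 90° should coincide.

**3. How should they reach a conclusion?**

They calculate R = (S_off/N_off)/(S_on/N_on) at each depth. For independent errors, its fractional uncertainty is the square root of the summed squared fractional uncertainties of the four intensities. Only a gap surviving in R supports different reorientation, while field-off S/N addresses initial ordering.

The evidence for this approach comes from one material and cell design, so they should measure their own optical factor, N_off/N_on. Matching R values cannot rule out a thin anchored layer, because normalising does not sharpen depth resolution. Without a usable reference, they must report that raw ratios cannot establish a difference.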